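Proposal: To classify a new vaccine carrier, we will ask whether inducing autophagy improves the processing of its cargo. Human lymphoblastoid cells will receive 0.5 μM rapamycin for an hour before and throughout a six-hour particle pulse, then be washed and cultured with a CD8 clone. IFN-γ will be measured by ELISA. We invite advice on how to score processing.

Review: The treatment acts on cells that must also generate the signal, and any harm to that job will masquerade as a change in the process studied. Strong peroxide, for instance, dims a luciferase sensor of DNA damage although the damage signal is present, possibly by oxidising the reporter.

Here the reporter is the coculture, and the carrier could be wrongly judged to process poorly. Limited evidence shows rapamycin lowering IFN-γ despite washing, even with ready-processed peptide and apparently normal viability, uptake and MHC-I. Weakened stimulation or drug carryover may be responsible.

Budget for a net decrease. Run particles and minimal peptide, titrated to similar subsaturating responses, with drug and vehicle. Test the difference between their log drug-to-vehicle ratios, and score as processing only what labelled-particle uptake cannot explain.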